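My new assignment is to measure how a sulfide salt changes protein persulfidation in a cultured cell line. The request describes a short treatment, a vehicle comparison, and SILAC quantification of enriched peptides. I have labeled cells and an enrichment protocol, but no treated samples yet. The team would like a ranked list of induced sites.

There may be little to rank. Reduced thiols do not react directly with sulfide, and a quick dose can leave sites essentially unchanged where polysulfide, or hours of slow donor, increases most. Still, some labs see total persulfidation climb after 1 to 24 hours of sulfide salt. Why outcomes differ is untested, so I must check ours.

I will start with a small run comparing sulfide and polysulfide, each against vehicle. Flat sulfide ratios will count as no detectable induction only if the polysulfide ratios rise. If both stay flat, I will inspect reagents, enrichment, and normalization.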